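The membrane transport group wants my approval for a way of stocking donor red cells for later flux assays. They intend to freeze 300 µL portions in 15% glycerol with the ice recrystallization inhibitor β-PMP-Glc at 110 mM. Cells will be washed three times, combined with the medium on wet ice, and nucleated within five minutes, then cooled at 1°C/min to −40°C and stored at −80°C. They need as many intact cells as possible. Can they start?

They are borrowing a protective recipe and running it under the biochemist's habit of keeping everything cold. An ingredient list doesn't carry its handling with it. If a component needs some interaction with the cells before the stress arrives, chilling can interfere, and the same mixture may then behave quite differently.

The sensitive component here is the glucoside. A few minutes on ice leaves only about a fifth of the cells intact, where glycerol by itself would save 30–40%. Why it should injure them, when it might merely have failed to help, remains an open question. With no glycerol-only tubes, the group would never see that the additive was responsible. They would blame the low glycerol and go back to their donors for more blood.

I'll approve it with one change. They can wash cold, but cells and medium must reach room temperature and spend 5–10 minutes together there before going to −5°C. That turns the loss into a gain, with about half the cells surviving. I'll specify 10 minutes, with staggered starts, and a trial thaw beside a glycerol control. They should check their transporter in those cells too, since an intact cell needn't transport normally. If they dislike the warm step, half the dose is no compromise, because 55 mM can also be detrimental. Should the cells really have to stay on ice, they ought to leave the glucoside out.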